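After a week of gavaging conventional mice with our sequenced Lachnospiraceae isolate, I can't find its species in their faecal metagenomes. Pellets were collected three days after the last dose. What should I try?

Most likely the strain washed out. Conventional mice resist newcomers, and three days is ample time to clear one that hasn't engrafted.

First check that your pipeline can see it by running the isolate's own reads through your profiler, since the species may be missing from the database or named differently. Then map the faecal reads competitively against your genome and its resident relatives, looking for even coverage absent from controls. Strain-specific qPCR on the same DNA will catch levels too low for sequencing. Make sure the extraction included bead beating.

If it really is absent, the other suspect is an inoculum killed by oxygen. Use fresh culture in reduced PBS with 0.05% cysteine, carry it in sealed vials, and aim for 10^8 to 10^9 CFU in 200 µl. Plate the leftovers to confirm survival.

In a small pilot, run qPCR on pellets at baseline and 6, 24, 72 and 168 hours after the last dose. A viable dose followed by a fading signal points to colonisation resistance. Include a group given ampicillin at 1 g/l in drinking water for a week, stopping two days before gavage.

If it still won't persist, use germ-free or defined-community mice. If you need an intact microbiota, dose daily throughout and sample during dosing.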